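Can a reagent be plentiful and still miss its target? A chemical that modifies the inner face of a membrane transporter may block binding only partly, because too little crosses the cell membrane. With enough detergent to admit it, inhibition becomes complete.

Similarly, a dissolved radical used to boost magnetic resonance signals can do nothing when stirred with fungal mycelium, yet work after grinding, probably because it then gets close to the packed wall polymers. In both cases, poor access resembles a weak response.

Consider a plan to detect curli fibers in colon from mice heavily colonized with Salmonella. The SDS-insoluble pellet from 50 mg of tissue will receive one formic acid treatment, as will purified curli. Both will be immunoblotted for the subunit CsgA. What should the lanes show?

Here acid is the reagent, fibers are the target, and tissue debris is the suspected obstacle. Expect monomer from the standard, but possibly none from colon, whose curli can remain in the well and be judged absent. The standard, being free of tissue, cannot vouch for the colon sample.

The remedy specific to this system is repetition. Perform three rounds, each comprising dispersal in 500 µL of fresh 90% formic acid in a hood, one hour at −80°C, and 24 hours in an acid-compatible lyophilizer. Transfer the whole gel, wells included, and look for monomer (15–17 kDa) and dimer. Signal confined to a well calls for further rounds.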